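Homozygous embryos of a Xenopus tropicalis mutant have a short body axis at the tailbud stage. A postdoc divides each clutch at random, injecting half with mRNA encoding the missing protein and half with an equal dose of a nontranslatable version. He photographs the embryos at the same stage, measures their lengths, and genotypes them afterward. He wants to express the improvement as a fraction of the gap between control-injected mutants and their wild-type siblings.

Start with control-injected wild types, whose mean length is W. The mutation subtracts a deficit d, leaving control-injected mutants at M = W − d. The supplied protein adds back r, so treated mutants average R = M + r.

Would anything else separate R from M? It could if the treated animals had inherited a GAL4 driver that the controls lacked. Such an insertion can damage a relevant gene and shift the mutant phenotype, and rescue must then be measured from mutants carrying that same driver. These embryos, however, received injected mRNA and were assigned at random within clutches. Neither group carries an added insertion, and both underwent injection, so no further term is needed.

The usual calculation therefore holds. Solving gives r = R − M and d = W − M, and the fraction rescued is (R − M)/(W − M). He should calculate this within each clutch and report the mean with a confidence interval across clutches. If R and M agree within a narrow interval, he can conclude that this dose did little to restore length.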